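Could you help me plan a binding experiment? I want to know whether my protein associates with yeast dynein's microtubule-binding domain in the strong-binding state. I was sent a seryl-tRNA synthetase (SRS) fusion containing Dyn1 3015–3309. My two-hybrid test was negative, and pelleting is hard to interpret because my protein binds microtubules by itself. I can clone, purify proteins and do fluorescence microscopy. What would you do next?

Replace the dynein construct first. Four residues can switch the alignment, or register, of the stalk helices. Your fragment behaves as the weak 89:82 register even if its label says 85:82. It can give a negative two-hybrid result for a real partner, and adding more may not restore recruitment.

1. Build a graft of Dyn1 3097–3220. In the established mouse SRS fusion vector, substitute an insert encoding 23 residues of SRS's outgoing helix, this domain, and 29 residues of the return helix. Use no flexible linkers. The SalI and HindIII sites and an N-terminal GFP are acceptable.

2. If your protein may contact the stalk, use 3019–3309 (85:82) carrying K3077C and A3250C instead. Form the disulfide, which full strong binding requires, and keep conditions non-reducing. Verify either construct's boundaries by sequencing.

3. Express at 16 °C and purify at pH 8.0, which allows more concentrated protein than pH 7.2.

4. Measure microtubule binding with polymerized tubulin T in excess, fitting fraction bound = Bmax × T/(Kd + T). Expect about 1 µM for the graft. Keep your old fusion as a comparison that should be roughly ninefold weaker.

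5. If your protein binds through tubulin's tails, remove them with fresh subtilisin at 1–2 mg/ml for 60–75 minutes at 37 °C. Confirm that it no longer binds alone. Dynein will still bind.

6. Hold your protein constant and titrate the fusion. Plot recruitment against microtubule-bound fusion, since equal inputs give unequal occupancy. Include a kinesin motor domain on SRS to exclude scaffold binding. Use fluorescence microscopy, or validate this readout for pelleting.

7. Confirm any state preference with the whole motor domain, comparing no nucleotide with ATP plus vanadate.

The ninefold figure rests on little evidence, and the graft's conformation is inferred from affinity. To learn whether the graft or the cross-linked fusion binds more tightly, run them in the same assay.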